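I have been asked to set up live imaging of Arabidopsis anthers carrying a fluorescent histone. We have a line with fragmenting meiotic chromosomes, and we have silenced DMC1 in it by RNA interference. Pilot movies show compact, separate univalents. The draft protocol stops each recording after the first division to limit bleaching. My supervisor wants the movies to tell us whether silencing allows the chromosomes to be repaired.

Those recordings would stop too early. While sisters cling together, a severed piece can probably travel along with its chromosome and look attached. I would rather start later and spend the light on anaphase II through early telophase II. I will count fragments there in about 50 cells per line, from several plants, including the unsilenced line, silencing alone and dmc1. Spreads can confirm that I am not missing small pieces. Unless late fragmentation falls to about the dmc1 level, with seed set approaching dmc1 too, I cannot call this rescue.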